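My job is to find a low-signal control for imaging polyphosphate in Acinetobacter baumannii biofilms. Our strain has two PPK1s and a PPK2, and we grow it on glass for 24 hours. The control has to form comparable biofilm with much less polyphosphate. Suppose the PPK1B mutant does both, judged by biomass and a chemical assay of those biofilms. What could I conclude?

Product down, behaviour intact, another copy still present: this pattern can wrongly clear an enzyme family, since a minor producer may govern the behaviour. PPK1A can do that for biofilm, though its loss barely changes polyphosphate. The mechanism is unknown and reports from other labs are mixed, so anyone judging PPK1 as a drug target should check both copies.

But that error needs an inference from the mutant to the family, and I'm making none. Both properties I require would have been measured directly. If PPK1A is sustaining the biofilm, the mutant serves me just as well. I could conclude that it's a suitable low-polyphosphate control, and I'd image it beside the parent at identical settings, with no further mutants.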